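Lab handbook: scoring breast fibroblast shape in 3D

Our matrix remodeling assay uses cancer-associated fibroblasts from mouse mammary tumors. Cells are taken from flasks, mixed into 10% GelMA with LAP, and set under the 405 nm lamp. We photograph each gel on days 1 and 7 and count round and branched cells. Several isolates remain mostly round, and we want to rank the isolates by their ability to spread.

A round cell appears in these images when a fibroblast either stays unspread or dies before spreading. Counting shapes cannot separate the two. Illuminated LAP can kill pancreatic stellate cells at ordinary curing doses, probably through radicals. Mammary fibroblasts may be similarly vulnerable, but this needs checking.

1. Run live/dead staining before ranking isolates, so that death is not scored as poor spreading.
2. If many cells are dead, compare untreated, LAP-only, light-only and combined exposures without gel. Damage confined to the combination implicates the photochemistry.
3. Before harvest, incubate cells in medium with 5 mM neutralized N-acetylcysteine for two hours at 37 °C. This key step supplies a scavenger and glutathione precursor. Higher concentrations can protect less well.
4. Rinse three times with PBS, because leftover antioxidant can impede setting.
5. Harvest, embed and cure promptly, using the least LAP and light that give adequate stiffness, to limit injury.
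6. Compare survival and branching with unprotected gels after a week, since rescue may be incomplete. Check Acta2, Ctgf, Il6 and Lif against monolayers to detect unintended activation.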